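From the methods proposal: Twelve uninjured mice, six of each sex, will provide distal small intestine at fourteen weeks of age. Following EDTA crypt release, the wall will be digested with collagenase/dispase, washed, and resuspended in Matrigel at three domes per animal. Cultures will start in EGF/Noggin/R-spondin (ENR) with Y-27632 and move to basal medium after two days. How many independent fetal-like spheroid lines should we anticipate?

Colleague's comments: The estimate hinges on the word "resuspended", because it means that the cells are fixed inside a matrix from their first moments in culture. How cells are plated can decide whether they ever begin to divide. One suggestion, as yet unconfirmed, is that quiescent cells interpret spreading on a surface as injury, and that immediate embedding withholds this stimulus.

For adult wall digests handled as you describe, anticipate about four lines from twelve mice, even with Y-27632. Eight animals would contribute nothing, and a chance imbalance among the successes might be taken for a sex difference.

Most of that loss is avoidable if the cells attach before being covered. I would rewrite the seeding to use 24-well plates holding 150–200 µL of already solid Matrigel. Apply the washed cells in roughly 250 µL liquid ENR, and leave them for sixty minutes at 37°C in 5% CO2. Aspirate gently, set 100–150 µL Matrigel over those that remain, and follow your existing feeding schedule. With that revision you can expect lines from most or all twelve, provided that distal intestine behaves like the duodenum, on which both estimates rest. As the yield evidence comes from one laboratory, begin with two or three mice, and check that cells are attaching and cysts appear near day six before committing the rest.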